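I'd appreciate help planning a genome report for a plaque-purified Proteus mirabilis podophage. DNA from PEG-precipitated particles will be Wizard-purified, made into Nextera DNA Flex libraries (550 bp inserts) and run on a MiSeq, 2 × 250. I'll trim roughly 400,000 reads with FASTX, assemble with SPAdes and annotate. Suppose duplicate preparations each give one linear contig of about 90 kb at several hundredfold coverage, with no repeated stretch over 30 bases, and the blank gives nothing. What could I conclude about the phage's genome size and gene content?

Following the DNA from particle to contig, the first possible loss is at purification. PEG can carry along host DNA, and protein-linked phage DNA can be recovered poorly. However, 400,000 reads of 250 bases could cover 90 kb roughly a thousandfold at most, so several hundredfold on one contig means that phage DNA came through well. A substantial second molecule should have assembled too.

The next loss is at the ends. Tagmentation needs an insertion on each side of a fragment, so the outermost bases of linear DNA are poorly sampled, and trimming removes a little more. Duplicates would share this bias. At your depth, though, the likely loss is tens to a few hundred bases, well under 1% of the genome. It could clip a terminal gene, but changing the overall picture would take kilobases.

Assembly could hide more by collapsing a long terminal repeat into one copy. Such repeats, like circular permutation, usually give a SPAdes contig with matching ends one k-mer long, which you would not have. Mapping the reads back to look for a block of doubled coverage is an easy check, and collapse would lose no distinct genes anyway.

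You could therefore report a genome of about 90 kb with an essentially complete gene set, subject to the usual uncertainty in predicting genes and their functions. Give the exact figure as the assembled length. Claiming precise termini or a packaging mechanism would need further evidence, such as outward Sanger reads on the phage DNA.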